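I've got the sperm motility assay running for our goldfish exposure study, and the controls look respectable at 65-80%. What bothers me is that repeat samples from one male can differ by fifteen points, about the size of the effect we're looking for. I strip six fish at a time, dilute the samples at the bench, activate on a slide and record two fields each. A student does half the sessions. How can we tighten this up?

My best bet is inconsistent timing, because goldfish sperm slow markedly within the first minute. In order, I would tighten these things:

- Record at a fixed time, say 10 seconds after activation, with constant temperature and dilution.
- Use a fixed-depth chamber and about 0.1% BSA in the activator to limit drift and sticking.
- Average three separate activations, scoring at least 200 sperm each, since two fields share one mixing error.
- Strip one dried fish at a time, avoid urine and dilute immediately into cold immobilising solution, so samples don't deteriorate while waiting.

To locate the scatter, both activate one sample five times and score the videos blind. Scatter within that sample points to activation or counting, a consistent gap to the operator, and close agreement to collection. Balance treatments across operators and sessions.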